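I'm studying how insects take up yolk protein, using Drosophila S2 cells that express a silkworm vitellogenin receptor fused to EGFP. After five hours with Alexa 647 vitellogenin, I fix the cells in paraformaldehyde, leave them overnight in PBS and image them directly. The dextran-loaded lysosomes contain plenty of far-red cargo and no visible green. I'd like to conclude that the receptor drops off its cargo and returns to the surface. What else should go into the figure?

Add a set of cells permeabilized at neutral pH before you argue for recycling. Lysosomal acid switches off over nine tenths of EGFP fluorescence while sparing Alexa 647, and fixation followed by a night in PBS does not guarantee that the green comes back.

Prepare sister dishes with fixable dextran, pulsed for one hour and chased for six, and repeat the uptake. Fix for 15 minutes in 4% paraformaldehyde. Give half the dishes 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Image everything in neutral buffer at identical settings, and compare background-subtracted EGFP within dextran spots. Include untransfected cells and cells without vitellogenin.

Green that emerges after saponin means the tag reached lysosomes and was hidden. If none emerges, try a receptor antibody and lysosomal protease inhibitors before deciding that cargo and receptor separate.

Support for this unmasking is limited, and leftover acidity is only its likely cause. Your paired dishes will show whether it happens in insect cells.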